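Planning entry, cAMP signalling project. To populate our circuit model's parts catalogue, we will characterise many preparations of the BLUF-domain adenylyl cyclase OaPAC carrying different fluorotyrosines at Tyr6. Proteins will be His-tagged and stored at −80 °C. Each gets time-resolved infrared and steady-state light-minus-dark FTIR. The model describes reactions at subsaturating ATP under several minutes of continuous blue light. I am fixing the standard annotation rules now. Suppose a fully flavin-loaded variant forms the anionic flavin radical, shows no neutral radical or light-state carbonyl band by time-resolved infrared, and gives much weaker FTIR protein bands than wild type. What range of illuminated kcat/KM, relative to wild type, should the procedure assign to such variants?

The path from photon to cAMP starts at the flavin. Full loading excludes missing cofactor as the cause of weak signals, and the anionic radical shows that excitation and electron transfer still occur. The tag and frozen storage are shared with wild type, so neither readily explains the altered photochemistry.

The radical pair then either recombines or proceeds through proton transfer to the signalling state. Absent neutral radical and carbonyl bands suggest that most pairs recombine. However, time-resolved infrared can miss a productive branch of a few percent, and an intermediate that decays faster than it forms barely accumulates. Over minutes of illumination, each recombined molecule gets many further attempts. Active occupancy then depends on photon flux, quantum yield and dark recovery, and fluorination can change the last two.

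Steady-state FTIR is closer to the modelled condition, and its weak protein bands do argue for lower occupancy or a smaller structural change. They cannot distinguish the two, however. Their amplitude sums changes across the protein, including motions unnecessary for catalysis, in a concentrated sample whose illumination differs from that of a dilute reaction. A weak spectrum is compatible with either an uncoupled enzyme or one that still activates appreciably.

Finally, ATP must bind and turn over, which neither measurement observes. At subsaturating ATP, the relevant quantity is kcat/KM. If a variant merely has fewer normally active molecules, that ratio falls with occupancy. If its illuminated state turns over more slowly but also has a lower KM, the ratio can remain near wild type. ATP binding may itself favour the active conformation. A low ceiling would therefore require assumptions that these spectra do not test.

Assign the full range from dark-level activity, effectively zero, to approximately wild-type illuminated kcat/KM, annotated as not determined by spectroscopy. Narrow it for each variant only with a cAMP rate measured at low ATP under the model's illumination. It is fairly certain that this signature cannot establish inactivity, although the upper limit is approximate.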